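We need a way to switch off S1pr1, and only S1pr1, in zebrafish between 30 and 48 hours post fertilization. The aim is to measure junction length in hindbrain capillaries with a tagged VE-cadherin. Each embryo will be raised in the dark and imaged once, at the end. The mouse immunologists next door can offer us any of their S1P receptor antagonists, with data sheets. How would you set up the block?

Light damage is the first worry in most junction imaging, but one final exposure can't disturb the preceding development. I would think harder about those data sheets, which report on mammalian proteins. A molecule that tells close relatives apart in one animal may sort them quite differently in another. Divergence of the receptors and limited penetration are both reasonable explanations, though unconfirmed for these drugs.

The sheets would steer you to VPC23019, listed for S1PR1 and S1PR3. Yet at 50 µM in embryo water, it appears to block zebrafish S1pr1, S1pr2, S1pr3a and S1pr5a. Brain capillaries express s1pr5a as well as s1pr1, so you could report a double blockade as the loss of one receptor.

Ask instead for TY52156. Its sheet says S1PR3, but at 100 µM it acts selectively on S1pr1 in zebrafish. That assignment has a slender basis, so let a rescue test make the final choice.

Inject four sets of one-cell embryos, starting with 150–300 pg of s1pr1 mRNA, 20 pg of s1pr2, 300 pg of s1pr3a or 300 pg of s1pr5a. Once the phenotypes are reproducible, treat with antagonist or vehicle from 5.5 to 24 hours. Keep the drug and dose that reduce the share of abnormal embryos in the s1pr1 set alone. Use that bath for your junction measurements, and back up any change with a transient s1pr1 knockout.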